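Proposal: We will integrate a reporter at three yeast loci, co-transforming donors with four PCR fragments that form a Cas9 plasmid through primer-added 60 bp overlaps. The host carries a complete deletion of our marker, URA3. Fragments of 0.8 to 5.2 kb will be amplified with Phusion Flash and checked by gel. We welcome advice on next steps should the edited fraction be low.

Review: Marker reversion is the customary worry about unedited colonies, but a complete deletion cannot revert. My concern is that identity rests on a property that close relatives share, which inflates the apparent amount of the intended form. In mass spectrometry, microcystin isomers lacking different methyl groups can match in mass and retention time and be measured as one compound.

Likewise, your 5.2 kb band could include molecules missing an overlap. Plasmids closing without that piece would support growth without editing, and the loci would take the blame.

Limited evidence suggests that incomplete ends on long amplicons can restrict assembly more than polymerase errors. Please re-amplify each purified, diluted fragment using 20-mers at its extreme ends, alongside no-template and assembled-plasmid controls. A fragment that fails while the plasmid amplifies is probably truncated. Remake it from the original template with another enzyme, such as PrimeSTAR GXL, even at lower fidelity, and retest before transforming.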